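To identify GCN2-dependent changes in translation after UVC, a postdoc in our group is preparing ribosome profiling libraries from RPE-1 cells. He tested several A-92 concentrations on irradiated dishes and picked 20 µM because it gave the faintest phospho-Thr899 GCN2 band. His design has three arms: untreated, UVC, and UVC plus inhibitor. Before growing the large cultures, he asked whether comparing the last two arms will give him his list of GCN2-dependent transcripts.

Many of us would likewise pick the faintest band and move on to sequencing. However, his list will only be as good as that dose. A-92 can prevent eIF2α phosphorylation well before GCN2 autophosphorylation fades, and a severalfold excess can raise phospho-eIF2α on its own. His inhibitor arm might therefore contain the very response he means to remove, making true targets look GCN2-independent.

He should reselect the dose before making libraries.

1. Treat cells with vehicle or 1.25, 2.5, 5, 10 and 20 µM A-92, both irradiated and unirradiated. The drug-only dishes distinguish drug-induced stress from incomplete inhibition.

2. Use the UVC exposure and harvest time planned for profiling, with inhibitor present during recovery.

3. Blot for eIF2α phospho-Ser51, total eIF2α and a loading control. Calculate R, the phospho-to-total ratio, in each lane.

4. Calculate the surviving fraction of the response as (R for UVC plus drug − R for vehicle alone) / (R for UVC plus vehicle − R for vehicle alone).

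5. Adopt the lowest dose that brings this close to zero and leaves its drug-only lane no higher than baseline. This is the decisive step, and strong Thr899 staining should not overrule it. If Ser51 climbs again further up the series, those doses are probably too high.

6. Confirm that GCN2 depletion gives similar suppression and a similar phenotype. Findings with this compound are mixed across groups, so he needs this check in RPE-1 cells. If other eIF2α kinases also respond to his treatment, he should aim for the level in irradiated GCN2-deficient cells.

He can then make his planned comparison, adding a drug-only arm and checking key transcripts in depleted cells. Some translation arrest after UV persists without GCN2, so he should not increase the dose to restore translation completely.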